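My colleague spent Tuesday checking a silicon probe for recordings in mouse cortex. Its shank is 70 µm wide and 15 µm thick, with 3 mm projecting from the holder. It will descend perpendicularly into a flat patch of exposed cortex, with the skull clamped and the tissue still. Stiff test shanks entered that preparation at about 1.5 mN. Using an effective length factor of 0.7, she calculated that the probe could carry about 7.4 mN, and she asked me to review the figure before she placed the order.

Order the probe as drawn. A tip has to be treated as free, with K = 2, when it can skate over a curved sheath or move with rolling tissue, as on a ganglion or peripheral nerve. That demands about eight times the bending stiffness. Her probe meets flat, stable cortex squarely, so the usual pinned tip is a reasonable assumption. With E = 169 GPa and I = wt³/12, π²EI/(0.7L)² does give 7.4 mN, about five times the entry force. She can proceed with her normal insertion checks.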